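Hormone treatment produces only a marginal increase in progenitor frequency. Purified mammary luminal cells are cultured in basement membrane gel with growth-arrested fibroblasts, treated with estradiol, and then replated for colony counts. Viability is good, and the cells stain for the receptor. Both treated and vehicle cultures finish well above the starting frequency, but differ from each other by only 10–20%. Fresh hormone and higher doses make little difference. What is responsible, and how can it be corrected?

Most likely, the fibroblasts are raising progenitor frequency by themselves and masking estradiol's effect, since vehicle cultures also gain progenitors.

1. Omit fibroblasts from the gel, keeping them for the colony assay. Seed densely, about 50,000 progenitors per 50 µL of growth factor reduced gel, so they persist alone. Results vary between labs, so cross vehicle and estradiol with and without fibroblasts at equal epithelial density, checking viability. If vehicle counts stay high, withdraw pituitary extract and EGF during treatment.
2. Background estrogens may stimulate the controls. If fulvestrant lowers the vehicle count, use phenol red-free medium and stripped serum, with a 48 hour washout.
3. The receptor may be present but inactive. If GREB1, PGR, H19 and ESR1 all stay flat at 24 hours and day seven, use fresher cells or intact tissue fragments.

Calculate total progenitors per gel too, as frequency can hide expansion. If signaling works but the gap stays small, add progesterone, often the stronger progenitor stimulus.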